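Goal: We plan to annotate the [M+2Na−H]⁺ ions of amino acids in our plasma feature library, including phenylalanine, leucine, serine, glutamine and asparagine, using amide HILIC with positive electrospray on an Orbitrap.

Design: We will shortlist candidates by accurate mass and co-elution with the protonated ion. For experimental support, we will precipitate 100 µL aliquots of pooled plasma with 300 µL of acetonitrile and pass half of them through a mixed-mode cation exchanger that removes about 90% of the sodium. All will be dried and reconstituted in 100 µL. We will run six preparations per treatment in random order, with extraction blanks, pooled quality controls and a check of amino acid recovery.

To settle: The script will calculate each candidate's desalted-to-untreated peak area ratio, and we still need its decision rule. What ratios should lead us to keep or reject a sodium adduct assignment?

Removing 90% of the sodium makes it tempting to expect a true adduct to fall tenfold, or further because it contains two sodium atoms. That reasoning suits direct infusion, where the sample's salt and analyte enter the spray together. We have an amide column in between. Plasma sodium is retained and elutes in its own region, so each amino acid meets only the sodium arriving at the source at that moment.

For an amino acid eluting away from that region, much of the sodium probably comes from solvents, glassware, tubing and slow release from the column. Our cartridge does not remove that background, so a real [M+2Na−H]⁺ ion could give a ratio near one. For an amino acid overlapping the salt, the adduct might fall sharply, but relief of ion suppression could offset the fall or even raise its area. We might therefore see quite different ratios for phenylalanine and serine with both assignments correct. Which compounds overlap the salt depends on our gradient, and sodium formate or acetate clusters in the untreated runs should show us.

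A low ratio is not decisive either. The exchanger can retain amino acids, and although our recovery check will reveal that, it will not reveal the loss of an unrelated compound responsible for a candidate peak. Random order, blanks and pooled controls deal adequately with drift and extraction contaminants. Six preparations should make the ratios precise, but cannot make them specific to sodium adduction.

We can be fairly sure, then, that no cutoff would classify these candidates reliably, and the script should report the ratio without using it to keep or reject anything. Since these amino acids are readily available with stable isotope labels, we should spike carbon-13 standards into untreated plasma extract, where they will meet the same sodium as the endogenous compounds. We keep an assignment when the candidate lies 43.9639 above the protonated ion and the labeled standard forms the corresponding adduct, with matching peak shape and a similar adduct-to-protonated ratio. We reject it when the elution profiles disagree, or when the standard forms no adduct despite ample signal to detect one. Weak signals remain unconfirmed.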